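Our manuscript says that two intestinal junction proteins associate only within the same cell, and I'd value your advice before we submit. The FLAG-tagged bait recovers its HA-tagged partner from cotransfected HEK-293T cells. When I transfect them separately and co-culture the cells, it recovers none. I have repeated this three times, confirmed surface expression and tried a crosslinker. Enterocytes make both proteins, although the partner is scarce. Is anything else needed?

Yes, you need to test bait cells that also contain the partner. The bait may capture a copy from next door only when another copy sits in its own membrane. Repeats, surface checks and crosslinker cannot supply that missing component. Even scarce partner in enterocytes makes this worth testing.

1. Check whether your HEK-293T cells make the partner themselves.
2. Make a Myc-tagged partner for the bait cells, and reserve the HA version strictly for neighbours. Both tags should be cytoplasmic and leave binding motifs intact.
3. Transfect the populations below, keeping bait and HA-partner levels comparable. Mix B is the one your conclusion depends on.

| Mix | First population | Second population |
|---|---|---|
| A | FLAG-bait | HA-partner |
| B | FLAG-bait + Myc-partner | HA-partner |
| C | Myc-partner | HA-partner |
| D | FLAG-bait + Myc-partner | Empty vector |

4. After about 24 hours, trypsinize, mix and co-culture for 48 hours.
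5. Grow and lyse the two B populations separately as well, then combine the lysates to reveal association after lysis.
6. Precipitate FLAG, and blot inputs and precipitates for FLAG, Myc and HA.
7. Divide precipitated HA by recovered FLAG. Myc cannot answer your question, because it can come down from the bait's own cell. A positive must exceed both D, which measures antibody cross-reactivity, and the combined lysates. C must be clean.

If only B is positive, revise the paper to describe a complex between cells that needs partner in the bait cell. If A and B are both positive, the added partner is unnecessary. If neither is, write that association between cells was undetected under these conditions.

The evidence for this behaviour is narrow and comes from overexpression, so I cannot predict your outcome. A positive would establish neither direct binding nor a requirement in the intestine, and the Myc copy might simply bridge to the HA copy.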